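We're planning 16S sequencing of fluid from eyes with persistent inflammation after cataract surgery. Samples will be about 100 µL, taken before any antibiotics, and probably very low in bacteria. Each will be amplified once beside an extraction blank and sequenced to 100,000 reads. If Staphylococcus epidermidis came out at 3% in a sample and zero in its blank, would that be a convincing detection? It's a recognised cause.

You might be asked whether 3% is too few reads to trust, but at your depth it is 3,000. The weakness lies earlier, in how few starting molecules might separate a positive tube from a negative one.

Amplification can turn one molecule into thousands of observations. When a contaminant is present at a copy per reaction or less, chance determines which tube gets that molecule, and the result looks like a decisive difference. Skin bacteria are common among such reagent contaminants, so neither the empty blank nor the clinical plausibility makes your staphylococcus real. You could be assigning an infection to a sterile eye.

What you need to know is how it ranks against the dependable contaminants in its own tube. Establish that blanks divided before PCR agree on a dominant one. Then find the most abundant of the blanks' top five in the eye sample. If that is below 3%, accept the detection. If it lies between 3% and about 15%, say "likely present", provided all blanks are free of the staphylococcus. Above that, your organism is under the working cutoff of one fifth and shouldn't be reported. None of this excludes pickup during collection.

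If there's no dependable contaminant to compare with, repeat the PCR on several aliquots of the extract, and require a reproducible finding that the controls cannot explain.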